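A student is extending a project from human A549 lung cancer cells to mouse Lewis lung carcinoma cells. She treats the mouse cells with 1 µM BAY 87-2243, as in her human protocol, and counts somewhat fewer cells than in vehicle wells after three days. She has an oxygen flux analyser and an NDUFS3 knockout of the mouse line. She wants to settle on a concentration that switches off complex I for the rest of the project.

**1. Most people would keep 1 µM because growth slowed. Why is that insufficient?**

Partial inhibition also slows growth. Doses transfer poorly between models, and a mouse line can need roughly twenty times more of this compound than a human line. Evidence covers few lines, so she must measure her own.

**2. How should she choose the concentration?**

She should titrate to at least 20 µM, recording oxygen consumption at baseline and after inhibitor, oligomycin, separately optimised FCCP, and rotenone with antimycin A. After subtracting each well's final rate from its FCCP rate, she divides treated by vehicle values. The lowest concentration giving nearly zero is her dose. Basal respiration is insufficient because it can vanish while uncoupled capacity remains.

**3. If she needs 20 µM, is that too high to be specific?**

The number alone cannot tell her. She should treat parental and knockout cells for 72 hours with pyruvate and uridine, calculating inhibition for each as 100 × (1 − treated fold growth / vehicle fold growth). Knockouts lack functional complex I, so inhibition there indicates another target.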